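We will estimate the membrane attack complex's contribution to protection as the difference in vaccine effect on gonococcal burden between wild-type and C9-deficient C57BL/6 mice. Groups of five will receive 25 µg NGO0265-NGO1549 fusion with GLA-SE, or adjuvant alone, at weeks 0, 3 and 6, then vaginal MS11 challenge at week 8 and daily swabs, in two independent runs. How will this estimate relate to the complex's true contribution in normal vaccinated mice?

The subtraction works if removing C9 disables the membrane attack complex while leaving the rest of vaccine immunity intact. Each genotype has its own adjuvant group, which accounts for baseline differences in colonization.

The first concern is that C9-deficient mice might make poorer antibody, so that lost protection would be wrongly assigned to the complex. However, complement helps B cells mainly through C3 fragments engaging CD21 and CD35, well upstream of C9. C3 deposition, opsonization and C5a generation all remain available. A defect would have to reduce functional antibody substantially to mimic loss of killing, which is unlikely after three doses with a strong TLR4 adjuvant. Comparable prechallenge titres, and comparable bactericidal activity with an external complement source, would confirm this.

A second concern is that the knockout might retain protection normally supplied by the complex, either through C5b-8 or through compensating phagocytosis. C5b-8 can damage some membranes, but efficient killing of Gram-negative bacteria depends heavily on C9, so residual lysis should be small. Phagocytes would have to take over much of the killing to cause a large underestimate, and nothing here indicates that they would. Any such overlap is covered by defining the contribution as the protection lost when the complex is absent.

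The estimate should therefore approximate the complex's true contribution in normal vaccinated mice, with no large systematic bias expected. It is best calculated as the vaccine-versus-adjuvant difference in log burden over time in wild-type mice, minus the same difference in C9-deficient mice. If protection disappears in the knockouts, the complex is required for essentially all the measured benefit, while partial loss indicates partial dependence.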